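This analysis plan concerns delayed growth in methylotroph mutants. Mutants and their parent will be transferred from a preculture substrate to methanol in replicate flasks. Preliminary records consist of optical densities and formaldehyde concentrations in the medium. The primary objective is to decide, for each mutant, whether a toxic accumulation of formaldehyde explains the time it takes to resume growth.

A hasty analysis would label every heavy releaser as poisoned, although severalfold higher release can accompany lag in viable cells with normal internal formaldehyde.

Our endpoint will therefore be internal concentration, calculated as lysate concentration × resuspension volume ÷ total cell volume. Cultures started near OD600 0.2 will provide pellets every two to three hours for bead-beating and Purpald measurement, with matched colony counts. Excess over the parent with declining counts will support toxicity. Normal pools and steady counts, with elevated external formaldehyde and formate, will suggest carbon loss. Neither outcome establishes causation.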